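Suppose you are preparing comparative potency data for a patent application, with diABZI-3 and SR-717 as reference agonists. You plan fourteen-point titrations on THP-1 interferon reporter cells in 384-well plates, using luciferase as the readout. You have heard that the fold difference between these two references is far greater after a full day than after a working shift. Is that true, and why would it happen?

Yes. diABZI-3 is the more potent at both 8 and 24 hours, and its lead expands roughly 70-fold between them.

To see how a ratio can move, write the reporter production rate at concentration c and time t as v(c, t). Neglecting reporter loss, the signal at readout time T is

S(c, T) = ∫ v(c, t) dt, taken from 0 to T.

The EC50 is the concentration at which S is halfway between its plateaus. If low doses catch up with high doses as time passes, that midpoint falls. Nothing requires it to fall equally for two compounds. Define

R(T) = EC50(SR-717, T) / EC50(diABZI-3, T).

Letting F be a compound's 8-hour EC50 divided by its 24-hour EC50 gives

R(24) / R(8) = F(diABZI-3) / F(SR-717).

The ratio is therefore constant only when the two F values match. Here F is on the order of 100 for diABZI-3 and only around two for SR-717.

The algebra does not identify the biology behind F. At doses of equal effect, diABZI-3 brings STING phosphorylation to its peak about an hour later, and this delay is a likely contributor. More persistent exposure or signaling may add to it. The delay could in turn come from a partly inhibited STING assembly, or just from slow entry or binding at such low concentrations.

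The procedure follows from needing R at two values of T.

1. Measure curves at 8 and 24 hours in three independent experiments, spacing the fourteen points to capture both plateaus despite a 100-fold shift.
2. Compute log R(24) − log R(8) for each experiment and test it against zero.
3. If it differs, report both ratios and read later to see whether R flattens.
4. Then compare onset, for instance through STING phosphorylation over 0.5–6 hours at each EC80, stating which readout defined the dose. The concentrations will be unequal, so a delay does not by itself implicate binding mode.

In the application, give the comparison at both times and attach the hour to every ratio.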